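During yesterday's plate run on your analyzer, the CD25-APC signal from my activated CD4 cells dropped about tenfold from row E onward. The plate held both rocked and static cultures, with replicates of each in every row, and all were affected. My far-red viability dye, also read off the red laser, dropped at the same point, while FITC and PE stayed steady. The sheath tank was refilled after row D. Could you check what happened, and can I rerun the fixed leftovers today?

Yes, rerun the fixed leftovers today, once the red laser passes bead QC. The likeliest explanation is that the refill changed the sheath pressure or introduced air, shifting the timing between lasers. That would cut both red signals while sparing FITC and PE on the triggering laser. With both culture types affected, this isn't your biology.

I can't confirm the cause without the logs and a bead run. The first steps are to reseat the tank lid and connections, bleed the sheath filter, prime, and then check the laser delay. If beads recover after that, it was fluidics. If they stay dim at every delay setting, red laser power or alignment needs servicing, and you should use another analyzer. In yesterday's files, plot APC against time, since an abrupt step at row E fits the refill and a fluctuating signal suggests air.

Keep the samples cold and dark, in buffer rather than fixative. APC and fixable viability dyes generally hold well overnight, though a nonfixable dye would no longer be trustworthy. Start with one well from rows A to D and one from E onward, which should now agree. Then rerun the whole plate with compensation controls, so everything shares one session.

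Don't rescale yesterday's low values. If the leftovers run short, rows A to D still give you a valid rocked versus static comparison.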